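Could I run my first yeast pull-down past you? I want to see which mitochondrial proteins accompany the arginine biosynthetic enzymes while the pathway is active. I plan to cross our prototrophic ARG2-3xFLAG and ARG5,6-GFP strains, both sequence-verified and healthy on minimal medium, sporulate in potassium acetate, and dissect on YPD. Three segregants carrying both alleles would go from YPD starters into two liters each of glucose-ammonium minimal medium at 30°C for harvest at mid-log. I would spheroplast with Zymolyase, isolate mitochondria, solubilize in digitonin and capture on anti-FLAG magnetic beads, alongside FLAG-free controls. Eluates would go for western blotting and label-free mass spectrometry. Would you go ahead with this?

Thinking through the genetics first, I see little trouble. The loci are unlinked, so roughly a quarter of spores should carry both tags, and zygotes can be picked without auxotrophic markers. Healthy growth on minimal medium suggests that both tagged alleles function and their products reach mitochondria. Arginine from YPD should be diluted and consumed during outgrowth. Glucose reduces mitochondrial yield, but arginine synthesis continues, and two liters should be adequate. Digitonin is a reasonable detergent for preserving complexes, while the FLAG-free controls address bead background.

All of that growth evidence, however, comes from strains with one tag. Am I entitled to extend it to a strain with both? For unrelated proteins I usually would, but Arg2 needs to associate with the kinase made from ARG5,6, and individually mild alleles within one complex are a classic source of synthetic defects. Each parent could have lost some activity while still making enough arginine to look healthy. Cleavage of the Arg5,6 precursor should put GFP on the reductase and spare the kinase, yet I do not know how the reductase sits in any larger assembly, so that is incomplete reassurance.

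If the pair does cripple the pathway, nothing before the large cultures would warn you, because YPD supplies arginine. The segregants could then barely grow in minimal medium. Feeding them arginine would restore biomass, but you would be purifying a defective assembly from a repressed pathway.

That risk justifies a few days' delay. Before scaling up, I would wash the three segregants, both parents and an untagged control, and spot tenfold dilutions from about OD 0.5 on minimal plates with and without 1 mM arginine. Normal unsupplemented growth clears your plan. If only the double-tagged cells need arginine, use ARG2-3xFLAG alone and let mass spectrometry report its untagged partners.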